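A stem cell biologist would naturally assume that the tiny lipid-protein disks used to deliver a growth signal are just packaging. Yet empty disks can multiply mouse blood progenitors, for unknown reasons. Comparing loaded disks with buffer inflates the cargo's contribution. In general, testing a package against nothing cannot show which component worked.

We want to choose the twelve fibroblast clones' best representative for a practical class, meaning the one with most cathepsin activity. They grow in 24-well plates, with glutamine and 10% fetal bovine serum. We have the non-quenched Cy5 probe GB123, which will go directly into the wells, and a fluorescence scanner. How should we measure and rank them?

A probe is also a package, and its supposedly passive parts may contribute signal that an untreated blank cannot expose.

- The cargo corresponds to the protease-reactive warhead.
- The empty disk corresponds to GB125, the nonreactive amide analog.
- Extra growth corresponds to warhead-independent fluorescence, which would inflate totals and could misrank clones.

Specifically, both GB123 and GB125 strongly label serum albumin near 66 kDa, whereas quenched GB119 does so weakly. The signal survives SDS-PAGE, and nobody has established why.

Unlike extra cells, this background can be separated by size. Label with 1 µM GB123 for four hours and run equal amounts of lysate protein on a gel. Include GB125 at the same dose, and wells pretreated for an hour with 50 µM JPM-OEt inhibitor. Rank clones by individual 24–35 kDa bands that the inhibitor suppresses and GB125 leaves unlabelled.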